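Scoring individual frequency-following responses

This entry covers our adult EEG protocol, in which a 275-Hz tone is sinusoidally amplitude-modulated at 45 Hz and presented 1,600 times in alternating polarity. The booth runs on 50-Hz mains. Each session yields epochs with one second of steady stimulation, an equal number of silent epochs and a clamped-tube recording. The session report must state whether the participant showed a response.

The customary test examines only the carrier. It misses the occasional healthy participant whose response is detectable only at a sideband, at the carrier plus or minus the modulation rate.

1. Always test 230, 275 and 320 Hz, because all three are in the sound and none is a mains harmonic.
2. Subtract the polarity averages, since summing cancels these components.
3. Transform the steady second without padding, so each target occupies one bin.
4. Divide each target's power by the mean of 20 neighboring bins. Skip mains harmonics and other response frequencies, which would inflate the noise estimate.
5. Record "present" if any ratio exceeds 4.54, and name the frequency. This F(2, 40) cutoff uses 0.05/3 to allow for three tests.
6. Repeat on the silent and clamped data, because noise and leakage can also produce sideband peaks.
7. Record "not detected" only after all three targets fail and you have reviewed noise and trial count. Do not infer impairment, because detection is imperfect.

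Evidence on sideband-only responses is sparse, so repeat such sessions when practical.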